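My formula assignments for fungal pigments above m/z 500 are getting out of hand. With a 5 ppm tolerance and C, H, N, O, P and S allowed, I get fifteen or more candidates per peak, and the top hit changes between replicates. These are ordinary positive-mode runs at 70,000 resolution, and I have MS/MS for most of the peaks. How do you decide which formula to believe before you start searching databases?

I trust the formula that explains both the isotope pattern and the fragments. Above m/z 500, mass error alone can't rank candidates, which is why your top hit keeps changing.

Establish the adduct first. Sodium adducts are common, and treating one as [M+H]+ produces convincing nonsense. Look for partners 21.982 (sodium) or 17.027 (ammonium) above the protonated ion, and check for dimers and water losses. Then recalibrate against a lock mass or known background ions, average across replicates, and tighten to 2 or 3 ppm if your standards support it.

Next, restrict the elements. Start with C, H, O and up to about six N, leaving out P unless fragments suggest phosphate. Allow S only when M+2 supports it, at about 4.4% per sulfur. Do check for chlorine, since some fungal pigments contain it and M+2 at a third of the main peak gives it away. M+1 divided by 1.1% estimates the carbon count to within a few atoms. On an Orbitrap, your resolution falls to about 40,000 here, so don't rely on fine structure.

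Then run the isotope patterns and MS/MS through SIRIUS, adding ZODIAC to exploit related pigments. Accept a formula when it wins across replicates, explains the main fragments and has enough unsaturation for the chromophore. For remaining ties, try negative mode or a higher resolution SIM scan.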